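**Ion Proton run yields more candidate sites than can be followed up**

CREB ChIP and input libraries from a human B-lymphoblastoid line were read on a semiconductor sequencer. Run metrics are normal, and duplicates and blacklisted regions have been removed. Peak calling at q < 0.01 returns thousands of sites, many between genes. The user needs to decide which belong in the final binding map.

**Likely issue:** On any sequencer, a quarter or more of significant peaks may sit outside accessible chromatin. Most are distal, and most will not confirm by ChIP-qPCR, so the q-value alone cannot settle the list.

**Fix:** Download DNase-sensitive regions for your line. If none exist, use another lymphoblastoid line or primary B cells. Take the best 250 bp of each peak and require direct overlap with one of these regions. Set all other peaks aside.

**Scope:** This suits proteins that, like CREB, occupy open DNA. Do not use it for pioneer factors or heterochromatin proteins.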